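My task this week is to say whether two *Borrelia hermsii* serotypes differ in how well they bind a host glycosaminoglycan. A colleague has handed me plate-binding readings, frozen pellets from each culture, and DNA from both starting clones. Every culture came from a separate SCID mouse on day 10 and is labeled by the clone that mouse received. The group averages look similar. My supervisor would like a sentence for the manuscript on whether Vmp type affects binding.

Before comparing averages, I need to know what was in the wells. These labels describe the inocula. Switching needs no antibody pressure, so after ten days most of the cultures may well contain both founder and variants. That could blur a real difference in binding. Multiplying a switching rate by the generations would suggest a few percent at most, but that estimate can understate the mixtures seen on typing.

I will amplify the expression locus from every pellet and run uncut and completely cut products beside the appropriate starting clone. Additional bands, fragments totaling more than the amplicon, or superimposed sequencing peaks will flag a mixture. Deep sequencing can then give approximate proportions. I cannot guess those, and I do not know how much they affect binding.

If the cultures are substantially mixed, I will write that this comparison is inconclusive and ask for earlier, individually typed harvests. I would pilot day 3, remembering that its support comes from immunocompetent mice and that it is untested in SCID mice. The sentence about Vmp has to wait for the typing.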